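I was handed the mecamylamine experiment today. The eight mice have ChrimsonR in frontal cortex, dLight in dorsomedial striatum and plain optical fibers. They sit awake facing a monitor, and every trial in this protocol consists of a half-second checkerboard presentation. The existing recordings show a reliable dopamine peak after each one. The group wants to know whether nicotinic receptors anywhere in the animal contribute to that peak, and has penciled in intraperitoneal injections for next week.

Is an injection good enough? It can fail when dopamine is driven by optogenetic stimulation of corticostriatal terminals. That response can survive 10 mg/kg systemically even though infusion at the recording site removes over half of it, so for that job I would want optofluid cannulas.

These mice carry the opsin, but the trigger here is a checkerboard. Visually evoked dopamine is sensitive to systemic mecamylamine, and nobody is asking where the receptors are. I will keep the plain fibers and inject as planned.

1. I will make fresh mecamylamine in sterile saline and weigh each mouse for a 10 mg/kg intraperitoneal dose. Peripheral effects argue against going higher.
2. Each mouse will get drug and an equal volume of saline on separate days, with half receiving drug first.
3. Each session will begin with a baseline block of checkerboards. I will then inject, wait a fixed interval of around twenty minutes, and repeat the block with the same screen and photometry settings.
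4. I will watch for drooping eyelids and sluggishness, since a mouse that sees less of the screen could give a smaller response for that reason alone.
5. I will average the trials in each block and take the peak within two seconds of stimulus onset. Any z-scoring will use one mean and standard deviation across both blocks, so that rescaling cannot hide a change.
6. I will calculate percent remaining as 100 × post-injection peak / baseline peak, then compare drug with saline within mice.

A drop of around half or a little more would be typical, and the saline days will show how much comes from habituation and handling. If the drug loss clearly exceeds that, I will report that the visual response is sensitive to nicotinic blockade, leaving the location open. I can book the rig for next week.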